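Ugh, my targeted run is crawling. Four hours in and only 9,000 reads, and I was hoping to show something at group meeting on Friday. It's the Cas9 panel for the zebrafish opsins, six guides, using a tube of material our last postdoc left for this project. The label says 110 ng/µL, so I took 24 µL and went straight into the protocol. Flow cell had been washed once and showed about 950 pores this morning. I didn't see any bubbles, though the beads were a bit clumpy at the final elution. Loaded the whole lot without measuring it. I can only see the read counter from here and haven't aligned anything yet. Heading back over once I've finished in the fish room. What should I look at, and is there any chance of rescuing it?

Align the reads before changing anything, because 9,000 in four hours can be normal for Cas9. Even 3% on target is 270 reads, which could give you a Friday figure by running overnight.

If target reads are scarce, check pore activity and run the stock on a Qubit and gel:

- Mostly open pores suggest too little library, my first suspect. Your 2.6 µg relies on an old label, and clumpy beads retain long DNA. Repeat with a measured 3 to 5 µg, eluting for 30 minutes at 37°C.
- Short or spliced reads suggest degraded DNA or cDNA. Check the postdoc's notes for what the tube holds, since guides against introns or flanks won't cut cDNA. For a genomic panel, extract fresh DNA.
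- If it's amplified cDNA and pores mostly show adapter, its many 3′ ends are probably picking up adapters despite dephosphorylation. For a cDNA panel, remake the library, first blocking those ends with terminal transferase and ddGTP. After cutting, digest bound Cas9 with a thermolabile protease to free both ends, then heat-inactivate.
- Long reads that rarely start at guide sites suggest poor cutting, so make fresh Cas9 complexes.
- Mostly unavailable pores suggest blockage. Do a nuclease wash once you have more library to load, or change cells if few pores recover.

If you still have the beads, elute them again and load what comes off. While you're in the fish room, consider collecting tissue for a backup prep.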